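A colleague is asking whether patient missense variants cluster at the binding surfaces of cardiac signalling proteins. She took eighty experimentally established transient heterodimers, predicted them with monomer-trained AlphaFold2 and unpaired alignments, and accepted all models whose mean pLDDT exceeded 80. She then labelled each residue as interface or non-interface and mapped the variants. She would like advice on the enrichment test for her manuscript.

Interface labels like these are produced by asking a single-chain predictor to place two proteins together. It generally gets the folds right even when the placement is wrong, so a mean pLDDT filter admits misdocked models. Their real binding surfaces get labelled as non-interface, which no enrichment test can repair.

The most valuable change is to select models by interface energy. Wrong poses often barely touch, which probably explains why energy detects them. Both pTM and interface pLDDT would improve on her filter, to a similar degree, but they are less effective than energy at separating moderately accurate poses from failures.

1. She should relax all the original models with Rosetta FastRelax so that clashes do not swamp the score. Backbone and side chains need constraints to their starting coordinates, with ramping switched off. The run should use input side chains, -ex1 and -ex2 rotamers, hydrogen optimisation and His/Asn/Gln flips.
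2. She should order them by cross-interface binding energy from InterfaceAnalyzer with REF15, taking approximately −16 Rosetta units or more negative as probably correct.
3. For corroboration, she should average pLDDT across residues within 4 Å of the partner, entering zero where there are no contacts. Values over about 84, or pTM over 0.8, make a passing model preferable. Unremarkable confidence alone is no reason to remove it.
4. She should validate on comparable solved heterodimers, because findings differ between labs and energies shift with interface size and relaxation settings. That means setting thresholds to maximise sensitivity plus specificity, bootstrapping by complex, and checking that energy beats interface area once models lacking contacts are excluded.

She can then relabel residues and test enrichment. Pairs without an accepted model have an unknown interface, and their binding is not in question. Conflicting accepted poses should be flagged, as this procedure is not established for ranking one pair's models.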